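On a quick reading, I'd blame every seizure in a neuron-ablated Vgat-FlpO mouse on the lost neurons. But this line, built to give access to inhibitory cells, can seize after injection and electrode surgery without ablation. Its insertion possibly impairs inhibition, although surgery or a colony mutation might contribute.

Yeast offers a firmer case. The customary baseline for a fluorescent heme sensor comes from strains whose broken Hap1 regulator elevates free heme, so intact strains seem starved of it. Both times, something the stock brought along is misread as a finding.

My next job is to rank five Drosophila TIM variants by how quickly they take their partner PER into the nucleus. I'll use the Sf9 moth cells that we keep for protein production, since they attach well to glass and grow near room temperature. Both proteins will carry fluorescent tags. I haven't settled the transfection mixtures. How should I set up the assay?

I'd be calling these cells normal for a function we've never examined, so any shortcoming of theirs would land on my variants. Like the mice, they might show the defect before I change anything. Like the yeast, they might give me a misleading reference: with wild type already slow, impaired variants could tie with it.

The analogies can't name the component, but fly S2 cells suggest one. There, slow and incomplete entry probably reflects scarce importin α1 in some sublines. Whether the moth's importins serve fly TIM adequately is something I must test.

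I'll start with wild-type PER and TIM plus either full-length Drosophila importin α1 or empty vector, scoring at least 100 cells blind per condition. Earlier or more complete entry would indicate limiting capacity, and I'd then test all five variants with a fixed dose, retaining unsupplemented wells in case excess hides a mild defect. If entry stays poor either way, I'll repeat the paired pilot in S2 cells before ranking anything.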